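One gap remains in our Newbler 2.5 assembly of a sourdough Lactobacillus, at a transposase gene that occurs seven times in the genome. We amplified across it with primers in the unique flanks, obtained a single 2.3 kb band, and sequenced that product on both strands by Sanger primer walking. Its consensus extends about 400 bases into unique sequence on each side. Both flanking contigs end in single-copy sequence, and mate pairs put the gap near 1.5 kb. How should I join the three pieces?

The natural first move is a standard end-to-end overlap merge, and that is the right choice here.

Such a merge runs into trouble when the bridge is a collapsed repeat contig. Because that contig pools reads from several loci, its tip may belong to just one of them and must be trimmed at the rest. Your bridge was sequenced from a single product amplified with unique primers. All of it comes from this locus, however many other copies the genome holds, so you can expect full agreement across both overlaps.

1. Review the chromatograms, remove primer sequence and low-quality read ends, and confirm that the consensus rests on clean, single peaks.

2. Align the consensus to the last 1,000 bases of the left contig and the first 1,000 bases of the right contig. Search both strands, and reverse-complement the consensus if needed.

3. Require each overlap to run from the end of the amplicon consensus to the end of the flanking contig at nearly complete identity. Resolve isolated differences from the traces and reads, remembering that 454 often miscounts homopolymers. If a long stretch disagrees, check the product and the contig before proceeding.

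4. Merge the three pieces in your usual assembly editor, so that each shared stretch appears once.

5. Check the added length, which is the consensus length minus the two overlaps. Here, 2.3 kb minus twice 0.4 kb gives about 1.5 kb, in line with the gap estimate.

6. Map the mate pairs back to the closed sequence and confirm that pairs anchored in unique DNA span the region with normal spacing and orientation.

Keep the Sanger sequence for the transposase interior, since shotgun reads from the other six copies can also map there. You can then record the gap as closed.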